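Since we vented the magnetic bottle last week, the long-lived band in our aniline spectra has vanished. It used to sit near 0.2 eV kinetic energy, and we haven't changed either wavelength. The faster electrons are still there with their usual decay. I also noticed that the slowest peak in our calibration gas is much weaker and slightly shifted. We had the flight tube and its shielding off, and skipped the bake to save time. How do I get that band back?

Your bottle has most likely stopped transmitting slow electrons, since the calibration gas shows the same loss. At 0.2 eV, stray potentials of a few hundred millivolts can remove a band while barely affecting faster electrons. I'd consider three causes, in this order:

- Adsorbed water or fingerprints have changed the surface potentials. Do the bake you skipped, typically 48 hours at 100 to 120 °C if the seals, solenoid and detector allow. Keep the permanent magnet cool or remove it, because some NdFeB grades weaken above 80 °C. Renew any scuffed graphite coating first.
- The shielding is badly seated or magnetised. Check that the mu-metal overlaps and end caps are as before, look for steel screws or gauge magnets newly placed nearby, and degauss it. Confirm the current and polarity of the solenoid and any compensation coils.
- Something was disturbed during reassembly. Check that the tube, grids and magnet tip reach ground or their intended bias, since a floating part charges up. Then optimise the magnet position on the slowest calibration peak.

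Before baking, spend an hour with that peak. Check the connections, then apply an accelerating bias in 0.1 V steps up to about 1 V, for example by making the magnet tip negative if it is isolated. If the intensity returns, try aniline straight away. Recovery with a small bias, together with a roughly constant energy offset across the unbiased calibration peaks, points to surface potentials. If the peak responds mainly to compensation coils or magnet position, work on the shielding and alignment.

If you need data this week, running with that bias is fine, at some cost in resolution. Recalibrate daily, because the offset will drift as the surfaces dry. After baking, let everything cool before powering the MCPs, and calibrate again. If the band is still missing, recoat the surfaces around the interaction region with colloidal graphite and measure the residual field inside the shield, as knocked mu-metal may need reannealing.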